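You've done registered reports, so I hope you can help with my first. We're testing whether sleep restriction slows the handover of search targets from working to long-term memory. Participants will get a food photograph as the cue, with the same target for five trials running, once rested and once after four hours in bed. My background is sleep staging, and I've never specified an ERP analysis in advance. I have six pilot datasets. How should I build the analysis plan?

Build it around one test, the sleep by repetition interaction.

1. Choose one primary measure. I'd use contralateral delay activity (PO7/PO8, 300 to 1000 ms), whose decline tracks handover. It needs lateralised cues. For central cues, use the less specific signed mean amplitude at Cz (475 to 700 ms), scoring the earlier N2 and N400 separately. Photographs can evoke a negative slow wave here that shrinks with repetition, so predict rising voltage, which an LPC label would misread as growing load.
2. Predict a shallower slope across trials 1 to 5 after restriction, counterbalancing session order.
3. Fix filtering (0.1 to 30 Hz), reference (averaged mastoids), baseline (200 ms), eye movement rejection and minimum trial counts, allowing for sleepy participants losing more.
4. Use the pilots to test your script, check the late wave's polarity and scalp map, and estimate noise, but power for your smallest interesting effect, since six people give unreliable effect sizes.
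5. Register the rested repetition effect as a positive control, plus an equivalence test for a null interaction.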